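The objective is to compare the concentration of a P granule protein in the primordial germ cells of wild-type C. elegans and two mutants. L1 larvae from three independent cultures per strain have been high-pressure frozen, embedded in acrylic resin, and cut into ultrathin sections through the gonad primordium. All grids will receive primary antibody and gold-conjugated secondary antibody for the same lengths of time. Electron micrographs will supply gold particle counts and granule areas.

We will use one labeling schedule for all three strains. A shared treatment time becomes a problem when whole L1s are permeabilized with pronase, since strains can open at very different rates and an unopened animal can appear to lack the protein. Such digests have to be stopped individually as fragments and single cells begin to increase. Here, the knife has already exposed the germ cells, and antibody binds at the section surface. Access does not depend on digesting the cuticle, so there is no reason for strain-specific timing.

Grids from every genotype will be labeled together with the same antibody dilutions, alongside a control lacking primary antibody. An observer unaware of genotype will outline granules and count particles at a fixed magnification. Labeling density will be the particle count divided by granule area, less the corresponding control density. We will average densities within each animal and then within each culture. Each mutant will be compared with wild type using cultures as replicates, and differences will be reported with confidence intervals.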